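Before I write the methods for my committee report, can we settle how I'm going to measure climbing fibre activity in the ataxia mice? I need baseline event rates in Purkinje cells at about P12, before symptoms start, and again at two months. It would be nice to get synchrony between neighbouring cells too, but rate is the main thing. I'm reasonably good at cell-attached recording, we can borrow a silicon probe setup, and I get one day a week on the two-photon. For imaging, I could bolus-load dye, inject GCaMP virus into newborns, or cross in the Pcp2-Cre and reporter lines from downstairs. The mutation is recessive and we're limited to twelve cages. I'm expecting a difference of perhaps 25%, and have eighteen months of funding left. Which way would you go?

I'd use in vivo cell-attached recording, in separate cohorts at each age. You already have the skill, it needs no extra breeding, and it counts complex spikes directly. With imaging, altered calcium handling in the mutants could change event detection enough to mimic or hide a 25% difference.

Record about five minutes from each of five to eight cells per mouse, in the same lobule and mediolateral position, since rates vary between zebrin bands. Use littermates, work blind, and treat the mouse as the replicate. If the standard deviation between mice is 15 to 20% of the mean, you'll need roughly 7 to 11 per genotype per age. Homozygote by heterozygote crosses, if they breed, will stretch your cages.

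Anaesthesia alters these rates, so record awake and head-fixed if you can, or keep one regimen throughout. Pilot a few P12 pups first, keeping them warm and checking that you can reliably identify their immature complex spikes.

For synchrony, bolus-load Cal-520 on your two-photon day once the rate data are coming in. Neonatal virus is better if you need repeated imaging, and the probe helps if awake adult yield is poor. Skip the Cre cross, which would take six months or more and most of your cages. In the report, make rate the primary outcome and synchrony exploratory.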